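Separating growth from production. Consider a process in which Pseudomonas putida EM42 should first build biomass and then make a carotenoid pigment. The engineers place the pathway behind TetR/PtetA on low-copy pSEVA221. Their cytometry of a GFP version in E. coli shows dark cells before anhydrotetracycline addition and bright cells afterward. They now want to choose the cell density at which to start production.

The switch was characterized only in E. coli. In EM42, expect about 1-fold induction from this plasmid, with expression nearly maximal from inoculation, leaving no production-free growth phase.

Repeat the cytometry in both hosts using the identical cassette and backbone, sampling zero and full inducer over two hours. Calculate (induced − empty)/(uninduced − empty) from medians, where empty means empty-vector cells. Coincident bright peaks and a value near one call for retuning or replacing the regulator before scheduling induction.

This failure is sparsely documented, and other laboratories have working Tet designs, some similarly named, so let the measurement decide.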